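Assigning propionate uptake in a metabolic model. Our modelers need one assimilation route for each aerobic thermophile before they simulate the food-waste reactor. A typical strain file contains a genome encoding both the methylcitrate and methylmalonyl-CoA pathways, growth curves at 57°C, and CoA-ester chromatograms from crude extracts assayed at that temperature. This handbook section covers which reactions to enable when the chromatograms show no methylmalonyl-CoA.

Keep the carboxylation route open until you have looked for free methylmalonate. Heated extract can hydrolyze methylmalonyl-CoA before it accumulates or reaches the mutase. Both the thioester and succinate may then be missing despite an active carboxylase, and the model would send carbon down the wrong pathway.

1. Label the immediate product. Incubate extract at 57°C in 100 mM Tris, pH 7.8, with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, and 5 mM each of ATP, MgCl₂ and dithioerythritol. Omit ATP and propionyl-CoA separately to reveal background.
2. Stop samples at 0, 5 and 10 minutes and dry them under nitrogen. Hot acid would risk decarboxylation.
3. Add equal volumes of MTBSTFA and anhydrous acetonitrile and hold at 70°C for 30 minutes to permit GC-MS.
4. Locate methylmalonate and succinate with standards, because their masses coincide. Integrate methylmalonate at m/z 289 and 290.
5. Remove the natural contribution to 290, about 24% of 289, as determined with unlabeled standard. A remainder that grows with time and needs both ATP and propionyl-CoA indicates carboxylation. This is the decisive check on the blank chromatogram, but do not use the uncalibrated signal as a flux bound.
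6. Spike extract with methylmalonyl-CoA at 57°C, because this approach has been little tested across organisms. Persistence means the missing peak needs another explanation. Loss without methylmalonate formation means you should follow downstream products.
7. Grow cells with 10% of their propionate uniformly ¹³C-labeled and analyze protein-derived alanine and aspartate, since extract activity shows only capacity. The methylcitrate cycle passes propionate intact to pyruvate, giving abundant M+3 alanine. Carboxylation with extensive citric acid cycle turnover gives mainly M+1 and M+2 in both amino acids.
8. Check both routes by extract activities and comparative proteomics, because functional genes can go unused.

Enable the route on which these results agree, and mark the assignment unresolved if they conflict.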